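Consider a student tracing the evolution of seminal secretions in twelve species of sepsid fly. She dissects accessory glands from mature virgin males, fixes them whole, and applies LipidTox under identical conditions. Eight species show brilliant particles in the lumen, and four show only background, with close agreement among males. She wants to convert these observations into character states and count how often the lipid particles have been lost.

Fluorescence requires lipid particles, dye that reaches them, and working detection. Schematically, signal above background is S = L × A × D, where L is stainable lipid, A is access through the wall, and D is dye and microscope performance.

Bright species show that the reagents and optics work. However, A can differ among species despite identical fixation, so S = 0 implies either L = 0 or A = 0. Replication only remeasures the same product. An intact negative must therefore be coded unknown. Nobody has established how often access fails, so she cannot assume it away.

To solve for L, she must make A positive by puncturing further glands and restaining. Everything else supports that step. Opening must preserve L, so she avoids detergents and solvents, verifies retained contents, images near the puncture, and opens a positive species alongside. To test for dye-specific failure of D, she repeats with LysoTracker Deep Red (1:100, one hour), although it is not lipid-specific. Differential interference contrast reveals particles independently of A, without identifying their chemistry.

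It follows that luminal particles staining for neutral lipid establish presence. Two negative dyes on exposed contents, with no comparable particles visible, justify absence of detectable particles. Conflicting outcomes remain unknown and cannot count as losses.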